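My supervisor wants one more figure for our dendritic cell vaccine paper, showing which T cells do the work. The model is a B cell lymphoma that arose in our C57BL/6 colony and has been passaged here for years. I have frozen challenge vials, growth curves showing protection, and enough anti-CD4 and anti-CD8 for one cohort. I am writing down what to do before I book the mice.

I was about to treat these injections as acting only on the host. But tumors can display markers from other lineages, and I know little about this one's surface. If an antibody removes protective T cells and also kills lymphoma cells, the curves may barely move. Neither an isotype group nor a clean depletion check would rule that out.

So the cytometer comes first. I'll thaw a challenge vial and stain with both depleting clones, using Fc block, a viability dye, isotypes and spleen cells as a positive control. Expression can shift in vivo, so I'll also test tumor from an untreated mouse, separating it from host lymphocytes.

For any absent marker, I can cross vaccine or control with depletion or isotype. For a marker that is present, I'll make a knockout lymphoma and verify that it still grows, is still controlled by vaccination, and is unaffected directly by the antibody. Injecting earlier is no dependable shortcut, since antibody lingers.

Until direct action is excluded, unchanged protection goes into the paper as "role undetermined."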